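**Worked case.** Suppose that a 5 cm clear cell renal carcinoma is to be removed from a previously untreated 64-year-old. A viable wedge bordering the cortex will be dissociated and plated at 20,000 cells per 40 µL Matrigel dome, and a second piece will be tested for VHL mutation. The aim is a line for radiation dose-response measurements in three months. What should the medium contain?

**Solution.** Damage from earlier therapy, a common concern with surgical tissue, does not arise in an untreated patient. The significant detail is that the sample comes from a boundary between two tissues, both able to grow.

Prolonged culture enriches whichever population the medium serves best, and that cannot safely be predicted from genotype. Here cortical epithelium competes with carcinoma. Genetic reasoning would remove EGF, because VHL loss induces autocrine ligands, and retain R-spondin1 and A83-01, because Wnt and TGF-β pathway mutations are rare. That recipe would handicap the tumour, and any radiation curve obtained might belong to normal kidney.

Withdrawing factors from each tissue separately gives a different answer, for reasons not understood. Adult renal carcinomas generally require EGF, whereas R-spondin1 and A83-01 are dispensable for them and helpful to normal cells.

Omit those two from the first plating, along with noggin and FGF10. Use Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190, adding 10 µM Y-27632 for dissociation and the first week. Confirm the choice by single omissions on tumour and normal kidney in parallel, and verify chromosome 3p loss before irradiating.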